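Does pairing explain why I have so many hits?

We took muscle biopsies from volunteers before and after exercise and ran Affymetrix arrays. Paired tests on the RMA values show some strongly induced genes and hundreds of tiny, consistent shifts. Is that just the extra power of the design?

Testing RMA values directly assumes normalization is finished, but leftover intensity-dependent skew can generate most small hits, and pairing cannot cancel skew between visits.

Plot the mean log2 change against average intensity. If it tilts or curves, select 5,000 probe sets by discarding those with the highest rank variance across all arrays in four equal rounds, re-ranking between rounds. On these alone, fit lowess (span 0.25) to each array's difference from a 25%-trimmed-mean reference against the average of array and reference. Subtract that curve from all its values, verify flatness and repeat your paired tests.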